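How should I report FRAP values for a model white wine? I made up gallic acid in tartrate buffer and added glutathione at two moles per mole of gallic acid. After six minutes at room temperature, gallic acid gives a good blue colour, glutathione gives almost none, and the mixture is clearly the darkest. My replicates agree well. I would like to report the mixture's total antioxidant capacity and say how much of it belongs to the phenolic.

Best answer: Converting that reading straight into gallic acid equivalents would probably overstate your phenolic about twofold. A thiol can be almost silent in FRAP by itself, yet roughly double a phenol's signal at your 2:1 ratio. For some pairs, such as cysteine with caffeic acid, the factor can approach five.

Subtracting the glutathione tube removes almost none of this. Even allowing one or two extra electrons per thiol for recycling the phenol tends to undercorrect. The mechanism is unsettled, and you should treat the excess as assay bias. It does not establish synergy.

1. Measure the bias. Run both compounds separately and together at several ratios, with matching final concentrations. The percentage deviation is 100 × (mixture − sum)/sum, where the sum is that of the separate readings.
2. Get the total from the copper-based CUPRAC assay, which should be additive to about 5%. Combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM neocuproine in ethanol and 1 M ammonium acetate with 2 mL of diluted sample. Read at 450 nm after 30 minutes.
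3. Get the phenolic part by adding mercury(II) acetate before the reagent. Use about 2.5 moles per mole of glutathione for FRAP, or 5 for CUPRAC. This removes both the thiol's signal and the interaction. To express the phenolic as a fraction of the total, use CUPRAC for both numbers. Mercury is highly toxic and must go into hazardous waste.
4. If storage has left the glutathione level uncertain, try a series of mercury doses and choose the plateau where the tubes remain clear. FRAP reads high below one equivalent because masking is incomplete, and above 2.5 because of turbidity.
5. Confirm that mercury does not shift the blank and that a masked standard mixture comes within about 10% of gallic acid alone.

These factors rest on a few pure compounds, so repeat the checks when you move to real wine.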